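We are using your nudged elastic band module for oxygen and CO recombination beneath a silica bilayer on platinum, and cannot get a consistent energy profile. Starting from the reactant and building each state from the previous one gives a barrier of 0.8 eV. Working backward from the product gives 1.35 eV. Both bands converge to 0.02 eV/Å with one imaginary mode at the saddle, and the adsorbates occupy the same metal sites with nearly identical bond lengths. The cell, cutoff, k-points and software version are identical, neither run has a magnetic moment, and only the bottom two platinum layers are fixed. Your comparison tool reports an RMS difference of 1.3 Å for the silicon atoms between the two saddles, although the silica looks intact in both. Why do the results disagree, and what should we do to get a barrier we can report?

The silica has most likely slid into different registries, so your bands describe the same reaction under different covers. A real sheet may not slide to suit each state, so compute both limits.

1. Align the saddles on the fixed platinum, correcting for periodic wrapping and atom order. Uniform silicon displacements indicate sliding, while varying ones indicate distortion.
2. Compare absolute endpoint and saddle energies, measuring both barriers in the forward direction, to locate the 0.55 eV.
3. Scan the film's lateral position over the reactant, and fully relax the best candidates.
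4. From the best structure, rerun endpoints and climbing image bands twice: with the silica free, and with its x and y fixed but z free so it can lift. Relax downhill from each saddle to confirm its endpoints.

Within each series, both construction directions should agree to about 0.05 eV. Never mix energies between series. Report both barriers as a range unless measurements establish the registry. To see whether the difference affects the rate, solve a kinetic model for each, including reactant entry and CO2 escape through the film, which could be limiting instead.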